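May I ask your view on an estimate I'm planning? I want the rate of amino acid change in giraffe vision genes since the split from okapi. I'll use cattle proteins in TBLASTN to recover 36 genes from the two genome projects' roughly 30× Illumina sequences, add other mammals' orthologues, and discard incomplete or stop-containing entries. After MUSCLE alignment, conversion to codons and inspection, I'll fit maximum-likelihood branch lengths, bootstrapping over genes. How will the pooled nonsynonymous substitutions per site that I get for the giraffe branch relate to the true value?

Your branch length responds to any amino acid difference assigned to giraffe, including a miscalled base, so even unchanged genes would show a small error floor. As a rough estimate, 36 genes provide 40,000 nonsynonymous sites, and ten million years or so should yield a few substitutions per thousand sites, or 100 to 200 changes. Consensus errors at 30× coverage are roughly one per 10,000 to 100,000 bases, adding at most a handful. They would need to approach one per thousand to distort the estimate seriously.

Wrong exons or paralogues from TBLASTN could add more, but cattle is a close query, and such mistakes usually produce conspicuous clusters of differences that your filtering and inspection should remove. Discarding entries could lose a real pseudogene, so the estimate applies to the intact genes retained.

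Polymorphism also contributes, because one genome carries some unfixed variants and gene lineages separate before species do. At this depth of divergence, that should be a modest addition.

I'd expect your pooled value to be close to the true one, with any slight upward bias probably inside a bootstrap interval of very roughly 20 to 30% either way. Okapi and the outgroups should place changes reliably, and saturation is negligible on so short a branch.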